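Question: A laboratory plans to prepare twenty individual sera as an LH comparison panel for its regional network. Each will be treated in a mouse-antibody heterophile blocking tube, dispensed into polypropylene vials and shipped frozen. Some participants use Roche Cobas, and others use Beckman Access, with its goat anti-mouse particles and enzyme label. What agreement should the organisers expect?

Model answer: The preparation leaves an additive in the material that one method is designed to bind. Such material can behave unlike native specimens, creating differences between methods that patients' samples would never show.

Here the Access particles can capture the blocker's mouse antibodies, which probably explains why the tubes falsely elevate some Beckman LH results. Sound laboratories could consequently be marked as failing.

The organisers should expect Roche values to be almost unaffected, and most Beckman values to show roughly the ordinary platform bias. Several sera, however, may read 2- to 40-fold high on Beckman alone, although the number is uncertain. No common adjustment will repair so irregular an error. They should distribute untreated sera, screened beforehand on both platforms. Any treated vial should be compared with its untreated counterpart on both, and a Beckman-only rise excluded from scoring as a likely preparation artifact.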